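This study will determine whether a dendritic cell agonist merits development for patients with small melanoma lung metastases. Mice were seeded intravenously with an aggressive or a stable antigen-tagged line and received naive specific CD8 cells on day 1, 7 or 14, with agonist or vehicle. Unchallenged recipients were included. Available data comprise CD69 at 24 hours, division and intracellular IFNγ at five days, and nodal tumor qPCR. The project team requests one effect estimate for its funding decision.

**Primary estimate.** We will calculate the mean percentage of IFNγ-positive donor cells with agonist minus that with vehicle in day 7 recipients, adjusted for tumor line, with a 95% confidence interval. The mouse is the unit of analysis.

**Rationale.** Day 1 might seem the best model of minimal disease, but dying injected cells probably provide their own adjuvant. Using or pooling that group could hide a benefit. Once established, even small nodules are expected to trigger recognition with little effector differentiation. Day 1 will serve only to show that the assay works.

**Supporting analyses.**

1. We will verify that vehicle recipients show CD69 induction and division above unchallenged levels despite low IFNγ.
2. We will repeat the estimate in cohorts whose nodes test negative at both transfer and harvest.
3. We will examine the stable line separately. A defect there would mean that stable, node-negative disease also leaves something to correct.

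**Limits.** Published results are inconsistent, so the vehicle pattern must be confirmed first. Inadequate dendritic cell activation remains an unproven cause, and rescue is not assumed.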